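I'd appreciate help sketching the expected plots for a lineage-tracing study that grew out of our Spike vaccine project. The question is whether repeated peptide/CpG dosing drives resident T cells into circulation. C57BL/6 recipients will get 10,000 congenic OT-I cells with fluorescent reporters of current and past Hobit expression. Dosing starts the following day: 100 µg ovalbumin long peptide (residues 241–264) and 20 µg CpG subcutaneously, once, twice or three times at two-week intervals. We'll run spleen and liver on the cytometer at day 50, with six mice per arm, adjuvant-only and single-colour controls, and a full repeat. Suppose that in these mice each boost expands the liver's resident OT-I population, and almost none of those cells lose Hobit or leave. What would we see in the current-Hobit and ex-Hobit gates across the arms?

The current-expression reporter is on while a cell transcribes Hobit, whereas the history label stays on permanently and passes to its descendants. Resident cells are therefore mostly double positive. A cell that switches Hobit off and enters circulation keeps only the history label and falls in the ex-Hobit gate. Cells that never expressed Hobit are double negative.

Ovalbumin could well give a response of different size or timing from your Spike peptide, which would matter if you were predicting Spike-specific numbers. Here, though, you are asking about repeated peptide/CpG dosing, every vaccinated arm gets the same SIINFEKL-containing peptide, and your supposition describes the OT-I cells themselves. The choice of antigen doesn't alter these plots.

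With current Hobit on the x-axis and the history label on the y-axis, draw a liver population in the upper right that grows in absolute number from one to two to three doses. The upper-left, ex-Hobit gate should remain sparse in every arm. In spleen, most OT-I cells should be double negative, with few current-Hobit cells and a low ex-Hobit fraction that stays roughly flat, even if total OT-I numbers rise. Adjuvant-only mice should yield very few OT-I cells, almost all unlabelled.

Your summary graph should show liver current-Hobit counts climbing with each boost, with no matching rise in the ex-Hobit fraction in either organ.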